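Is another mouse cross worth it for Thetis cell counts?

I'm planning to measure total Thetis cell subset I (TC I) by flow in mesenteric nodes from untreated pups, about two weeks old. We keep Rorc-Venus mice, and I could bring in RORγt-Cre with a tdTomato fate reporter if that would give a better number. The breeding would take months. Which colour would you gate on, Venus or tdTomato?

Best answer: Neither, if you want the total. Expect a Venus gate to drop about 40–50% of TC I in those nodes, even though the dropped cells have TC I transcriptomes. A permanent label sounds like the cure, but RORγt-Cre misses most of the Venus-negative TC I too. That gap is known for one Cre line, and it isn't established that a different line would recover them.

You can get a workable count with antibodies in the mice you already have. Gate live singlets and dump everything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, plus the Siglec-F-high events. Then count whatever is MHC class II-high and NCAM1-positive, however dark it is for Venus. NCAM1 is what tells these cells from conventional dendritic cells. I'd add a CD45-positive gate, since neural cells and some stroma also express NCAM1.

Skip the cross, put Venus on your very last plot, and give the total with its positive and negative percentages.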